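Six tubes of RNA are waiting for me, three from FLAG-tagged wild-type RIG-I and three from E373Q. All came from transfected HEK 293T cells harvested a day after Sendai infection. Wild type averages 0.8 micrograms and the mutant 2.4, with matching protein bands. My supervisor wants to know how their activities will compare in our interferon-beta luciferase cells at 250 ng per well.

I'll tell her to expect clear activation from wild type and essentially none from E373Q. Dividing by three would presume that both captured the same amount of viral RNA. This mutant cannot use hydrolysis to escape host duplexes, so ribosomal RNA probably replaces its viral cargo.

I need a control pulldown for background and a wild-type titration to measure relative activity. If three times that activity falls well short of one, dilution cannot explain it. I won't promise an exact ratio, and since replacement is inferred, I'll measure viral RNA in inputs and eluates.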